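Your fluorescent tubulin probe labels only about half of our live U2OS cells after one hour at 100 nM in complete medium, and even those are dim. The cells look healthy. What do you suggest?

The likeliest cause is that the cells are pumping the probe out. Efflux commonly gives dim, patchy labeling with live-cell tubulin probes in U2OS. Add 10 µM verapamil along with the probe and keep both present during imaging.

Labeling may also simply be incomplete, since one hour is short at 100 nM. For a brief experiment, try 0.5 to 1 µM for an hour. For time-lapse work, stay at 100 nM or below and incubate for 6 to 12 hours, because taxane-based probes can alter microtubule dynamics and mitosis at higher concentrations.

You can separate these in four wells, using 100 nM and 1 µM, each with and without verapamil. Image at one and four hours with identical settings. If verapamil evens out the staining, efflux is responsible, whereas improvement with time or concentration alone points to slow loading. Choose the lowest dose that works. Verapamil also raises the effective dose inside cells, so check that they still divide normally before a long movie.

If every well stays dim, try a fresh aliquot of the DMSO stock, mixed thoroughly into warm medium just before use, and load for an hour in reduced serum, since serum proteins can bind the probe. Confirm that your filters match the dye, too. If the probe is fluorogenic, image without washing, as the signal falls after washout. Keep the cells at 37 °C, because cooling depolymerizes microtubules.

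Should verapamil interfere with your experiment, or labeling remain uneven, low-level expression of fluorescently tagged tubulin works well in U2OS.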